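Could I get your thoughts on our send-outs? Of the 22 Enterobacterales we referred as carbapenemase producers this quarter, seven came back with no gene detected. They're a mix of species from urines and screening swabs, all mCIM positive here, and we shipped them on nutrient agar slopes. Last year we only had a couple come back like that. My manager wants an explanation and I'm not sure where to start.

I'd start with your mCIM, because a jump across several species suggests false positives from a shared reagent or technique. These are the possibilities, likeliest first.

1. The test has drifted. Weak meropenem disks, heavy inocula or prolonged incubation can shrink zones. Compare the seven dates with lot and staff changes, and replace suspect disks.
2. AmpC is causing weak positives. Suspect this in Enterobacter with borderline zones, and check whether cloxacillin restores carbapenem activity. Rarely, Citrobacter sedlakii gives a strong positive, probably because even the standard inoculum supplies enough of its weak SED-1 enzyme to exhaust the disk.
3. The reference panel misses the gene. Ask whether it has changed and whether it covers IMI, GES and IMP variants.
4. The gene was lost, or the wrong colony was sent. Ship fresh, pure growth taken from beside a carbapenem disk.

To separate these, retest your retained isolates with old and new disks, known positive and negative strains, and an uninoculated broth control. Use a 1 µL loopful in 2 mL tryptic soy broth for four hours.

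A small zone from the uninoculated control implicates the disks or indicator plate. Isolates that now test negative suggest an original testing error, especially if their resistance is unchanged. Check carbapenem MICs too. Low values suggest a false positive but can't prove it, since IMP producers missed by PCR can also test susceptible. Resend convincing positives whatever their MICs, requesting sequencing if PCR is negative again.

Meanwhile, tell your manager that you're checking both local testing and referral, and keep the patients' precautions in place.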